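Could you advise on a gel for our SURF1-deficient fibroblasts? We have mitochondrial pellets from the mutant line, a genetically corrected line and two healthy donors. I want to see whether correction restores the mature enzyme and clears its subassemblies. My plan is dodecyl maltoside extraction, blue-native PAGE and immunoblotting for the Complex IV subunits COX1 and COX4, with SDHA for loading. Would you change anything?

Go ahead with blue-native PAGE. The time to change gels is when you are measuring ATP synthase assembly, because Coomassie G-250 can separate its F1 head from Fo and create an apparent intermediate. That measurement calls for high-resolution clear-native PAGE. Your antibodies report on Complex IV, with Complex II as the reference, and blue-native immunoblotting suits both.

Titrate the dodecyl maltoside on donor material, then use the same detergent-to-protein ratio for all four lines. Extract on ice, clear by centrifugation and add your normal Coomassie sample additive. Load equal protein on a gradient gel and run it cold, keeping the front on the gel so that small species are retained.

Probe for COX1 and COX4 separately, using the donor lanes to locate mature Complex IV. From unsaturated exposures, compare that band with the SDHA signal and examine the smaller COX1 species. Repeat with independent cultures. More mature enzyme and a smaller share of subassemblies in the corrected line would support restored assembly.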